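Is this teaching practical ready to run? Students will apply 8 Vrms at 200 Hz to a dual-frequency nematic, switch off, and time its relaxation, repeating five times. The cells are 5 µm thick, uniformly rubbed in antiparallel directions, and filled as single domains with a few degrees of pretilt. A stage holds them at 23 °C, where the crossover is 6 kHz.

People often fear that warming will move the crossover, but your stage is regulated and 200 Hz lies far below it.

Your routine does rely on a low-frequency pulse leaving the same state every time. That can fail when a sample holds a metastable structure, which probably survives the pulse behind an energy barrier. In patterned cells, a disclination grid can thus partly return, and needs a downward sweep through crossover to disrupt it before the low-frequency hold.

There must be a trapped network for that to happen, however, and your uniform single domains have none. The pretilt also makes the director rise in one direction, and it relaxes back to the same alignment. Go ahead as written: apply 8 Vrms at 200 Hz until transmission settles, switch off, record the decay, and let it finish before repeating.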